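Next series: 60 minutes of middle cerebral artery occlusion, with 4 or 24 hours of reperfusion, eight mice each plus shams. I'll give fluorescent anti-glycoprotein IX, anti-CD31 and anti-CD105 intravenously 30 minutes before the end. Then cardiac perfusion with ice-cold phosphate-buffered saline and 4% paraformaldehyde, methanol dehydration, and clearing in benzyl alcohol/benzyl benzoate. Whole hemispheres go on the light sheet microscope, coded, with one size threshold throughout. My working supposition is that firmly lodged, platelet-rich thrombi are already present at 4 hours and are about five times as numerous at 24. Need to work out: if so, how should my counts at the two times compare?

My first thought is that cardiac perfusion could wash out young thrombi more readily than old ones, an error that wouldn't cancel between times. But I'm supposing they are firmly lodged and have already withstood blood pressure. Ordinary perfusion mostly follows open vessels, removing free platelets and loose aggregates. Even doubling the ratio would require selectively losing half the early thrombi, which seems unlikely.

I also wonder whether antibody given for only 30 minutes reaches older, occlusive thrombi. Their cores may label poorly, pushing some below my size threshold and lowering the 24-hour count. However, exposed ends and residual plasma flow offer access, glycoprotein IX is abundant, and counting needs only a detectable portion of each thrombus. I'd expect volumes to suffer more than counts, and most late thrombi would have to vanish to erase the difference.

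Finally, the 24-hour hemisphere will be more swollen and may shrink differently during clearing. That would distort density per volume, but should have little effect on whole-hemisphere totals.

So I expect counts clearly above sham at 4 hours and roughly five times as many thrombi at 24 hours, after allowing for sham background. Perfusion shouldn't make the early ones disappear.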